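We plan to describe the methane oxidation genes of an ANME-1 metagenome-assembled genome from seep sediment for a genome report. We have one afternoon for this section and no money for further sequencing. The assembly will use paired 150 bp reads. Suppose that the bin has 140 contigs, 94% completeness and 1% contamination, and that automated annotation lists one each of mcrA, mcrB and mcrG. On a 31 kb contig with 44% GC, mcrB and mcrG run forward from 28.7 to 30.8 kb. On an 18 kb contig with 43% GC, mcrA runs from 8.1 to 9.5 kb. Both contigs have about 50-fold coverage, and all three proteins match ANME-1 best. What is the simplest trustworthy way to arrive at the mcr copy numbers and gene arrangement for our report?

Can I simply report one copy of each gene at two loci? Completeness, contamination, GC and coverage all support the bin, but none establishes local gene order, and ANME-1 normally carries mcrBGA together.

Could one operon have been broken between contigs? After mcrG there is only 31 − 30.8 = 0.2 kb, so the contig ends about where I expect mcrA. Yet the annotated mcrA has 8.1 kb on one side and 18 − 9.5 = 8.5 kb on the other. Joining these contigs cannot make the genes adjacent.

Could an extra copy have lowered the apparent count? Similar copies create branches at which an assembler may stop or collapse them. A second mcrA could therefore follow mcrG while barely affecting completeness. Would 50-fold coverage exclude that? No, because a contig average hides a short doubled stretch.

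Is the annotated mcrA even whole? It spans 9.5 − 8.1 = 1.4 kb, against roughly 1.7 kb expected, so a misjoin or partial gene is also possible.

What can distinguish these in an afternoon? The existing reads probably can. I would map them to the whole assembly and inspect both loci alongside the assembly graph. Pairs linking mcrG to mcrA, supported flanks around the internal copy, and roughly doubled mcrA depth would indicate two copies. The same link with ordinary depth and unsupported flanks would indicate one misassembled operon. Sound flanks, ordinary depth and unrelated sequence beyond mcrG would support a real split.

I would do that check before writing the section. I expect mcrA sequence to follow mcrG, with moderate confidence, but am unsure of its copy number. If the reads are ambiguous, I would report one assembled copy of each gene, with true copy number and linkage unresolved.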